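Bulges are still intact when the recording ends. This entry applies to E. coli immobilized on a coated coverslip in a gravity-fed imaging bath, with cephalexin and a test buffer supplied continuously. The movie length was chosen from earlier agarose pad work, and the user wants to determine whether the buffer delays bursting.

Check whether the survivors are still connected. Even a gentle bath current may detach bulges, which stop enlarging and linger. Record gaps or independent motion as detachment, competing with rupture. State the fraction affected, show lifetimes with and without them, and censor unfinished tracks.

Judge the buffer against standard medium in the same bath, with matching flow, drug and solution change. Pads cannot separate buffer effects from flow effects. Evidence is sparse and chambers differ, so if attached bulges also linger, repeat with the feed slowed or stopped.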